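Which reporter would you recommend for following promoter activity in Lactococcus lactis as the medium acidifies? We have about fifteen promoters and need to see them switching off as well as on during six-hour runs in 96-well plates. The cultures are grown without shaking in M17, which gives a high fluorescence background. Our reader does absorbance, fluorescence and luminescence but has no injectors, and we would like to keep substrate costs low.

I'd use bacterial luciferase from a Gram-positive-adapted luxABCDE cassette. It needs no substrate or injector, avoids M17 fluorescence and reports switching off better than stable GFP.

- Light output depends on oxygen and metabolism, so it can fall with acidification or stationary phase regardless of transcription. Include constitutive and promoterless controls, comparing at matched OD and pH.
- Use 150 µL in white, clear-bottomed plates at 30°C, reading light and OD every ten minutes.
- Pilot the constitutive strain for six hours before cloning all fifteen. If it is dim, try a brief shake before each read.

If the signal collapses at low pH, assay timed aliquots with NanoLuc in neutral buffer, though substrate costs more and its stability masks shutoff. Confirm key switching-off events by RT-qPCR.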